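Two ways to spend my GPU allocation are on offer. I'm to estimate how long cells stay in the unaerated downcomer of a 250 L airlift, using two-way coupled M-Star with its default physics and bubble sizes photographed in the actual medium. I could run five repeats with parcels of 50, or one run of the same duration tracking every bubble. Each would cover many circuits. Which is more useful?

Bubble diameter is normally the big unknown, but ours comes from the real medium.

The cheaper runs replace a crowd with a representative, in a system which that crowd propels. Unless the representative pushes as hard as all its members together, the propulsion shrinks, and repetition cannot average away a shortfall common to every run.

With M-Star's square-root default, a parcel of 50 delivers about a seventh of its bubbles' force. Circulation falls by about half, so five repeats could agree beautifully on twice the proper downcomer time. I'd overstate oxygen starvation, while kLa, sustained by longer gas retention, looked ordinary.

I'll take the individual run. If we later need cheap repeats, I'll confirm the third-law coupling exponent is set to 1 before using parcels of 50, then check their mean velocity, holdup and kLa against this reference. At pilot size that keeps the circulation and runs roughly five times faster. For a production vessel I'd have to recheck stability before keeping that exponent.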